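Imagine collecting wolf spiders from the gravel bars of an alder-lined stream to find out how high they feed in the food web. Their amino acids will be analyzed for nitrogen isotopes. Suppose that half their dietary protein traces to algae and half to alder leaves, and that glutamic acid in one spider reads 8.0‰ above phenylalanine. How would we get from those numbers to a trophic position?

Follow the difference, Δ = δ15N_Glx − δ15N_Phe, up the chain.

It starts at +3.4‰ in algae and −8.4‰ in C3 plants. With an algal protein share f, the starting value is β = 3.4f − 8.4(1 − f), here −2.5‰.

Every ordinary transfer adds 7.64‰, so prey at position P carry β + 7.64(P − 1).

The spider then adds its own increment, s. Because its position is TP = P + 1, a chain containing one spider step gives:

Δ = β + 7.64(TP − 2) + s

Rearranging yields:

TP = 2 + (Δ − β − s) / 7.64

Setting s to 7.64‰ recovers the textbook equation and exposes its weak assumption. Streamside wolf spiders appear to add much less, with a working estimate of 1.89‰ and a standard deviation of 1.39‰. At that value, the textbook equation credits a whole feeding step as only 1.89/7.64, or a quarter, of a level.

Our imagined spider would thus score about 2.4, probably three quarters of a level short. Substitute s = 1.89 instead, and report 2 + (8.0 + 2.5 − 1.89) / 7.64, or about 3.1.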